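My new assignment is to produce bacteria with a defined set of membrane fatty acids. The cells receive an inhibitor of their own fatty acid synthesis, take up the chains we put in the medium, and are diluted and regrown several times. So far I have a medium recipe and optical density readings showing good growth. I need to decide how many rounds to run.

The usual shortcut takes the native fraction as D^(-n) after n rounds of D-fold dilution, but it assumes an instant, perfect block. Two 1:20 rounds look sufficient on paper, whereas Bacillus subtilis can need five to eight to clear its own chains and adapt. That range is not established for other systems. I will therefore measure fatty acid methyl esters by GC/MS every round and stop when native species meet my tolerance. Alongside, I will inoculate inhibitor medium lacking fatty acids, since growth there would tell me the inhibition has failed.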